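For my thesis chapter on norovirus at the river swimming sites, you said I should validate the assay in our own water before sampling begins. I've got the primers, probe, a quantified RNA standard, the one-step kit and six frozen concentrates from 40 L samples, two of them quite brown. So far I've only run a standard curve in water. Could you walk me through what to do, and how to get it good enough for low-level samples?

Start by testing inhibition in all six concentrates, then measure recovery and your detection limit in river matrix. Inhibition is the likeliest obstacle, especially in the brown pair. Aliquot everything at first thaw, and validate GI and GII separately if you're measuring both.

- Confirm that your water curve gives 90 to 110% efficiency and an R² of at least 0.98.
- Extract a portion of each concentrate alongside a blank, adding a process control such as murine norovirus or MS2 first. Run the extracts unspiked to find any native norovirus.
- Add about 1,000 to 10,000 copies of your RNA standard to wells containing neat, 1:5 and 1:10 extract, and to water, in triplicate. Aim for a delay under one cycle. More than two needs fixing.
- For inhibited extracts, try a humic removal column and non-acetylated BSA at 400 ng/µL plus T4 gene 32 protein (gp32) at 25 ng/µL, both final, then an inhibitor-tolerant mix. BSA alone may do little for RNA targets, and gp32 probably assists reverse transcription. Its benefit varies with the water and kit, so compare no additive, each protein and both in your worst spiked extracts and in water. Keep dilution as the fallback, since it costs sensitivity.
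- With the method fixed, use the same mix for standards and samples, and repeat the curve in negative clear and brown extracts. Then test 50, 20, 10, 5 and 2 copies per reaction, with 10 to 20 replicates each. Fit the 95% detection limit, and take the lowest level with a CV under about 35% as your quantification limit.
- Spike at least three fresh river samples with the process virus before concentration, because your frozen concentrates can only reveal losses from extraction onward. Recoveries are often low and variable, so include this control in every field sample. Keep a norovirus RNA spike well for each sample too, since the process virus can understate inhibition.

For low-level samples, work out how much river reaches each well. Extracting a quarter of a 40 L concentrate and testing 5 µL of a 100 µL eluate assays 0.5 L. With a limit of 10 copies and 10% recovery, that means 200 copies per liter. Improve it by extracting more, eluting in 50 µL and running extra wells, rechecking inhibition as you go.

Dilute standards in carrier RNA using low-bind tubes. Report positives below the quantification limit as detected but not quantifiable, and negatives that remain inhibited as inconclusive.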